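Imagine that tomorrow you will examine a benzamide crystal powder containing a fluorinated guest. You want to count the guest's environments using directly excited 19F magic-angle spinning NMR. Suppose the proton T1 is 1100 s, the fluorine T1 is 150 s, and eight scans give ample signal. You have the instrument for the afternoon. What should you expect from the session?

Multiply the delay by the number of scans before anything else. You are exciting fluorine directly, so wait 1.3 times its T1, or 195 s. Eight scans then take 26 minutes.

Slow relaxation becomes an obstacle when you need thousands of scans, as with weak carbon CP-MAS peaks. There you might try dry milling spare powder with copper(II) chloride, on thin evidence from benzamide:nicotinamide. With eight scans, you would contaminate the sample and risk its crystal form for nothing. Run it untreated, and expect your spectrum in about half an hour.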